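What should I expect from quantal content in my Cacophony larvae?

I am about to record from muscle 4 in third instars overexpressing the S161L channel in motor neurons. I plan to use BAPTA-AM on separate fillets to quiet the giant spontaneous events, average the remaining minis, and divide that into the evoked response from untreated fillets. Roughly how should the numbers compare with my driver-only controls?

Compare your mini histograms before dividing, and if the mutant's are shifted upward, check quantal size by stimulation. Even after BAPTA-AM, the mean can exceed 1.5 times normal, perhaps because minis contain several vesicles. If single quanta are unchanged, your count could be about 40% low. In untreated fillets of both genotypes, reduce calcium to 0.14 mM, or 0.1 mM if needed, until most stimuli fail. This is a workable check rather than a proven fix. If the first peak above the failures is control-sized and smaller than the mean mini, try dividing by that peak.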